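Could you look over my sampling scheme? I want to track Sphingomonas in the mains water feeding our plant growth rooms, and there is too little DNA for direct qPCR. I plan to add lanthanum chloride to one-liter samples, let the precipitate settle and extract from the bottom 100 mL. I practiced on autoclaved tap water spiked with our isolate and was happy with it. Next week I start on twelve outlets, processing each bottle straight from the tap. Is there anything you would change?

Yes, add bicarbonate first. Lanthanum can capture bacteria well in autoclaved tap water yet give no enrichment in fresh tap water. Low alkalinity is the likely, unproven cause, and adjusting pH between 7 and 9 does not cure it.

Dissolve 1.68 g of sodium bicarbonate in each liter (20 mM), then add 2 mL of 100 mM lanthanum chloride (0.2 mM). Mix for 20 minutes and settle for 60. Draw off the top 900 mL, saving some, and homogenize the remainder before extraction.

The evidence is limited and capture varies by species, so pilot this before visiting the outlets. Spike your isolate into unautoclaved mains water at 10⁶-10⁷ CFU per liter, with replicates at 0, 10 and 20 mM bicarbonate. For each phase, multiply target concentration by volume, then divide the floc amount by the sum of both. About 10% means no enrichment, because you kept a tenth of the water. Aim above 60%, and switch to membrane filtration if capture stays poor. To report cell numbers, also measure recovery against a directly extracted spike.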